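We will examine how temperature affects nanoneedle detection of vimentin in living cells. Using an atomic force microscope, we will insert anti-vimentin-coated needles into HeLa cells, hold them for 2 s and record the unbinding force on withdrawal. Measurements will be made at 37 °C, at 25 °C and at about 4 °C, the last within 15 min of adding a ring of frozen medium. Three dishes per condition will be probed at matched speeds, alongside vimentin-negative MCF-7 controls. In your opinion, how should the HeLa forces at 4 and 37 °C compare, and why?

Let's start with what makes the signal. The needle has to cross the plasma membrane, its antibodies have to bind vimentin within 2 s, and we then have to break those bonds. A needle that only pushes the membrane inward stays wrapped in lipid and gives background force. Our average therefore depends both on how often we get in and on how hard we must pull once bound.

Now we cool the cell. At 37 °C the membrane is fluid, and the cell surface readily deforms around the tip. Near 4 °C the lipids are more ordered and flow more slowly, so stress should concentrate at the tip and puncture should become more likely. Bonds also dissociate more slowly, which tends to raise rupture force at matched speed. Against that, binding slows in the cold. Could we lose enough bonds to reverse the result? With a dense antibody coat pressed against an abundant filament network, 2 s should still allow binding, so this probably only trims the gain.

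We might also worry that chilling changes the target. Vimentin turns over in hours, so its amount will barely move in 15 minutes. Microtubules do disassemble in the cold, and vimentin can eventually collapse towards the nucleus without them, but that rearrangement is slow and relies on active forces that cold suppresses. We would need substantial redistribution under the needle, which is unlikely here.

Finally, colder, more viscous cells may grip the needle nonspecifically. MCF-7 cells at each temperature give us a reasonable estimate of that background.

So we should expect larger mean unbinding forces in HeLa at 4 °C than at 37 °C, with 25 °C probably between them and MCF-7 remaining low. The likeliest main reason is more successful penetration, with longer-lived bonds contributing. Better penetration should show up as a greater fraction of curves exceeding the temperature-matched MCF-7 background.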